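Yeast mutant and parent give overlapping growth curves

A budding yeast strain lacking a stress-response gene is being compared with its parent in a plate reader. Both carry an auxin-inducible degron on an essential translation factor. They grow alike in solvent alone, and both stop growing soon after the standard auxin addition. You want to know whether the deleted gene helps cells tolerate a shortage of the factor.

**Likely cause:** Depletion is too severe to reveal protection. Standard auxin doses are meant to eliminate a protein, and a stress response is unlikely to rescue cells that can no longer translate.

**Remedy:** Reduce auxin until the parent is clearly slowed but still grows well. Make a broad twofold dilution series, keeping inoculum, solvent and timing constant. Try a 15–20% drop in parental growth rate as an initial target. That range is not established for degrons, so test the mutant at two neighboring doses.

For each strain, calculate 1 − (growth rate with auxin / growth rate with solvent), and compare the values across independent cultures. Check by immunoblot that similar amounts of the factor remain, since transcript measurements will miss protein degradation. Repeat the series for every new tagged protein.

**Interpretation:** A greater proportional loss in the mutant indicates sensitivity. If both strains still stall, dilute further, and if neither slows, add more auxin. Overlapping curves count against a protective role only once the stress is measurable and moderate.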